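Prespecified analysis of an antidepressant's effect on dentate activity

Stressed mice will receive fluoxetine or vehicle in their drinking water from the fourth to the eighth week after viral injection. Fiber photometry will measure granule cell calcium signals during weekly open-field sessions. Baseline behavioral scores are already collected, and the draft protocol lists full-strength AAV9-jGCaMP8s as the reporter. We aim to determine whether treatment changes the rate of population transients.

GCaMP6f will replace the listed reporter, because avoiding seizures matters more than sensitivity. Granule cells expressing abundant jGCaMP8s or GCaMP6s can trigger generalized seizures, most often at weeks 6–8 and perhaps sooner with fibers. Vehicle controls would not rescue the comparison, since both arms could be epileptic. A full-length dilution pilot with fibers will identify the smallest adequate dose. GCaMP6f appears far safer, but on limited data, so we will verify this against GFP controls with weekly 24–48-hour EEG, EMG and video. Animals with seizures will be listed and analyzed apart.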